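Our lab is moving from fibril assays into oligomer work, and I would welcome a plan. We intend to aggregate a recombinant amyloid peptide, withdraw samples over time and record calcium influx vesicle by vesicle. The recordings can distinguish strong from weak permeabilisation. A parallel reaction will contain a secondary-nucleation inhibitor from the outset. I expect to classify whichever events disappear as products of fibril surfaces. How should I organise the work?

Begin by finding out what your inhibitor does to oligomers that are already there. Vesicles give the same blank reading for an inactive oligomer as for a missing one. With recombinant Aβ42 in this assay, the secondary-nucleation inhibitor Bri2 BRICHOS R221E suppresses the strongest oligomers even after they have formed. Your pairing could behave differently, but if it shares that property, you could credit fibrils with oligomers they never made.

1. Run an uninhibited reaction to the midpoint of fibril growth, and confirm that both event classes are present.
2. Split a sample. Give one half inhibitor at your working dose and the other the same volume of buffer.
3. Incubate briefly, so that little new aggregation occurs.
4. Assay both halves and inhibitor alone. Sort events by influx and count each class separately, since a total can hide a selective loss.

If activity survives the late addition, a loss in your original design more likely reflects reduced formation. Confirm the route with the seeding experiment below. If activity falls, that inhibitor cannot tell you the origin, and you need all three of these experiments.

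First, collect oligomer time courses and fibril growth curves at several peptide concentrations and fit them together. For Aβ42, 2, 3 and 5 µM are suitable. Include primary nucleation, which needs no fibrils, so that the model can account for early events.

Second, compare unseeded reactions with ones given sonicated fibrils at 1.5% or 2.5% of the monomer concentration. Seeds should shift the balance towards secondary products.

Third, repeat the inhibition with an unrelated secondary-nucleation inhibitor over a range of doses, and see which class declines.

Name a pathway for a class when all three point to it. Otherwise, report the loss of activity and leave that class unassigned.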